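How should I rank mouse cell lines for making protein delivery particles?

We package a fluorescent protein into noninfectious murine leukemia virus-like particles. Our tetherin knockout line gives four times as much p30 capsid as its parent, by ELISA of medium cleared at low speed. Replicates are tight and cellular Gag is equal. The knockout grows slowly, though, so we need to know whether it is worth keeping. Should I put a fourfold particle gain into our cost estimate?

Enter it as a fourfold gain in supernatant p30. The particle gain is probably at least that large and could be several times larger. Your ELISA also sees capsid outside particles, which tetherin need not hold back. Most of the parent's signal could therefore be free protein, however tight your replicates or equal your Gag levels. This concern comes from HIV-1 work, where reports are mixed, so test it in your lines.

Keep an aliquot of each cleared medium and ultracentrifuge equal volumes through 20% sucrose. Measure p30 amounts in the input, the pellet and all remaining liquid. Make sure the fractions add up, since losing the parent's small pellet would flatter the knockout. For each line, calculate f = pellet p30 / input p30. Then use:

Pellet ratio = 4 × f(knockout) / f(parent).

Confirm by blotting serial dilutions of the knockout pellet beside the parental pellet, checking Gag cleavage too. Base your costs on the pellet ratio, provided Gag per particle is comparable. If the two fractions are similar, fourfold stands.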